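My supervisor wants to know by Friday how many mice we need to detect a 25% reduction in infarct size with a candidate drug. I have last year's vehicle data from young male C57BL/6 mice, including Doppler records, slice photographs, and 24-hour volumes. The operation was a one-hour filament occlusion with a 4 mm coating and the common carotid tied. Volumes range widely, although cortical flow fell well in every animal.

Plugging in last year's standard deviation could budget for variation that our surgery creates. Roughly half of this strain relies on the carotid to supply the posterior cerebral artery. Our tie can add hippocampal and thalamic infarcts, about doubling those lesions, and Doppler over the middle cerebral territory would miss it. I will check the posterior photographs first.

Then I need a fresh pilot with three changes together. We will leave the common and internal carotids open, entering through the external carotid stump. We will tie the pterygopalatine artery for the hour, because collateral flow would otherwise keep infarcts variable. We will also use a 1.5 mm coating, since ours can cover the posterior artery's origin.

I will calculate each infarct as 100 × (contralateral volume − surviving ipsilateral volume) / contralateral volume. For 80% power at a two-sided 5% level, each group needs approximately 16 × (SD / (0.25 × mean))² mice, plus an allowance for losses. Other laboratories' findings are mixed, so Friday's number stays provisional until I see our pilot's posterior sections.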